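Anyone running an ion-exchange column would assume that a chain which has grown will come off somewhere new. But when an enzyme alternately adds a neutral sugar and a charged unit, their effects can cancel. Short products emerge with the starting material, and a working enzyme looks dead.

Now take bacterial plasmids. Open a large circular one with a nuclease, and it may settle on the same gel band as a linear one. You count one where there are two. In each case, telling them apart takes a different kind of measurement.

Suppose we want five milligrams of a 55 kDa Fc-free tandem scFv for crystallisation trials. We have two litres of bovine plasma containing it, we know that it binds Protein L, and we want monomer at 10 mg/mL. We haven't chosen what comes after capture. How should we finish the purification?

You'll be tempted to take whatever elutes at the right size. But that is one coordinate again, and relatives of similar size will merge into it. Our peak could conceal a second protein just as that band conceals a second plasmid, and we would set up trays with a mixture we believed pure.

Which proteins? That you have to be told. Whatever the charts say, Protein L can carry over bovine IgG, probably because it is so plentiful. It also brings albumin–product complexes and a 50 kDa kappa species that follows our monomer.

So exploit the absent Fc. Put the eluate in PBS, pH 7.2, apply it to Protein G, and save the flow-through. Roughly nine-tenths of the IgG stays behind. Then run Superdex 200, leaving out the dimer shoulder. Don't assume the kappa chains have gone. Silver-stain 500 ng of each fraction, reduced and nonreduced, and pool those with least material falling from 50 to 25 kDa.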